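## A high-pressure gas run can leave a different material

Calorimetry under nitrogen at around 1 kbar lastingly changes the flexible porous framework ZIF-4(Zn). Back at ambient pressure, its transition lies about 50 K higher, and its entropy change per total mass is roughly tenfold smaller. These changes begin within hours. After prolonged runs below 350 K, much of the powder has also become a dense polymorph that usually forms above 620 K.

Be alert whenever a pressure gas can enter your sample's pores. Combining fresh-powder and pressurized data can mix two different materials, distorting both the pressure slope and the entropy change.

## Where the signal goes

The dense polymorph takes no part in the transition, which explains part of the loss. Why it forms is unclear. Nitrogen retained in the pores is the likely cause of the shift and the remaining loss, although structural damage under pressure is another possibility.

## Measure again after exposure

Run a wide ambient-pressure calorimetry scan and a room-temperature diffraction pattern before and after your full pressure and temperature protocol. If the peak moves or shrinks, or new reflections appear, treat the recovered powder as a new material.

If you need the empty framework's properties, the first thing to try is a non-penetrating fluid such as silicone oil AP 100. Apply the same check.

## Working with exposed powder

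The following procedure is workable.

1. Remeasure the ambient-pressure transition after increasing exposures, and pair your pressure data with the post-exposure measurement.
2. Fit dT/dp using only pressurized points, because even the recovered powder's ambient point falls below their trend. Cross-check the slope and heat with isothermal pressure sweeps.
3. Estimate the active fraction f by diffraction, subtracting from 1 the mass fractions of dense polymorph and of framework that fails to transform on cooling. Report both ΔS per total mass and ΔS/f. If you cannot quantify the second fraction after exposure, borrow the fresh powder's value. ΔS/f is then a lower bound, assuming the two inactive fractions do not overlap.

## Other batches, reuse and other frameworks

The signal loss recurs across fine-particle batches, but exposure does not produce one reproducible state: transition temperatures differ by tens of kelvin between batches. The transition heat also falls further over a year or more of storage and repeated runs, while the slope changes little. Measure each batch, and recheck before reuse.

Other flexible frameworks and penetrating gases may behave similarly, so check them too. Combine fresh and exposed data only when the before-and-after measurements agree and the ambient point lies on the pressurized trend. Otherwise, keep them separate.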